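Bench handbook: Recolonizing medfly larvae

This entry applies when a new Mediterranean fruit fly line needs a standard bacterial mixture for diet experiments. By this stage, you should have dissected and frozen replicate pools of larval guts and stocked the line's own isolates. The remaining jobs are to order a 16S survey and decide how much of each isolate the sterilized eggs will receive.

1. Order the survey on DNA. Ribosome content differs among cells, so RNA may exaggerate the leader or pick a different one.
2. Set each share to its mean abundance divided by the chosen members' total. Take care, because the right strains in wrong proportions can be worse for survival than none.
3. Equalize viable densities before mixing by share, so that volumes represent cells.
4. Verify survival and weight against germ-free and naturally colonized dishes, since this default has limited support and labs disagree.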